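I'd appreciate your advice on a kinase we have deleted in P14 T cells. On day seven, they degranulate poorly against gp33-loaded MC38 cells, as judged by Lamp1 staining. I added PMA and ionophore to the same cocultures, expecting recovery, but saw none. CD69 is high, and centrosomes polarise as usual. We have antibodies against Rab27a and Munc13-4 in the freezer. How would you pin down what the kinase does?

I would leave those antibodies frozen until you know the knockouts can grip MC38 cells. Your drugs get around the TCR, but much of the secretion in a coculture can still depend on integrins. A cell with faulty adhesion or force transmission may express CD69, polarise its centrosome and nevertheless release very little.

Start with the most informative experiment. Give both genotypes four treatments: nothing, drugs, loaded targets, and drugs plus loaded targets. Try 10 ng/mL PMA with 1 µM A23187 and several gp33 doses, then measure Lamp1 and CD69 after 90 minutes. Take the drugs-only Lamp1 value away from the drugs-plus-targets value. If the knockouts match controls on drugs alone but gain little from targets, suspect contact. If they fall short on drugs alone while controls respond convincingly, suspect secretion.

On that plate, include 10 µg/mL blocking anti-LFA-1 and an isotype control. Other groups' findings are mixed, so you need to see whether the target contribution depends on LFA-1 in your hands. Stain your MC38 stock for ICAM-1 as well. Without it, blockade may do nothing even though other integrins are essential.

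Second, dye T cells and targets differently, mix equal numbers, and spin at 100 × g. Incubate, resuspend in 2% paraformaldehyde, and find the fraction of all T cell flow events carrying both dyes. Your centrosome pictures missed any cells that never attached.

Third, offer beads coated with peptide-MHC alone or together with ICAM-1. Put both on one bead, as separate beads give no enhancement. If only controls gain from ICAM-1, follow the LFA-1 pathway with an ICAM-1 adhesion assay and DNA tension probes. Do both, because binding does not guarantee pulling.

If contact passes these tests, move on to granule transport, docking and fusion. For now, write that the kinase is needed for efficient target-induced degranulation despite TCR bypass, and that adhesion, delivery and fusion remain possible explanations.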